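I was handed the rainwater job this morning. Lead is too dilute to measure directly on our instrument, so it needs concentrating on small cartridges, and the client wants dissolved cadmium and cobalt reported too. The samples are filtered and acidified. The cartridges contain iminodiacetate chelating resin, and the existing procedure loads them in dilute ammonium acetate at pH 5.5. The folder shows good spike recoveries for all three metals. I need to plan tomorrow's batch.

Does it matter that lead, cadmium and cobalt all stay on the cartridge in dilute buffer? It would if this were a lead aptamer sorbent. DNA and its support pick up divalent metals indiscriminately under such conditions, and good recovery would tell me little about sequence recognition. I would then load and wash in 5 mM magnesium chloride and compare against control DNA.

But my resin is iminodiacetate. It has no DNA, and collecting several metals together is its intended chemistry. The spectrometer will tell them apart. Adding magnesium would gain me nothing and could raise the blank, so I will follow the existing procedure.

1. I will clean the cartridges with the specified nitric acid eluent and rinse with ultrapure water, since stray lead matters at these levels.
2. I will condition with ammonium acetate until the effluent reaches pH 5.5.
3. I will buffer a measured volume of each sample to pH 5.5 and check it. This deserves the most care, because leftover preservation acid would protonate the resin and weaken binding.
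4. I will load at the prescribed flow rate, taking a procedural blank, a duplicate and a spiked sample through with the batch.
5. I will rinse with buffer, elute with nitric acid and record the final volume.
6. I will measure all three metals against acid-matched standards. Each original concentration is the blank-corrected eluate concentration × eluate volume / sample volume.
7. I will calculate spike recovery as 100 × (spiked result − unspiked result) / concentration added, and compare it with our normal limits.

If the blank, duplicate and spike pass, I can report the batch as usual.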